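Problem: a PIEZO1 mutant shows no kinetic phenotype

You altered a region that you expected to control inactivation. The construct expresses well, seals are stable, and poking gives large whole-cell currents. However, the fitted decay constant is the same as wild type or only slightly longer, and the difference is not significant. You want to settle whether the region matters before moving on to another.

The usual response is to poke more cells, but that only measures a biased quantity more precisely. The cell yields beneath the motionless tip, and the fading force probably closes even channels that barely inactivate.

Change the stimulus instead. Pressure-clamp cell-attached patches from mutant and wild type, using a high-potassium bath and a −60 mV holding potential. Find where the peaks level off, usually around −50 to −60 mmHg, and apply three such pressures for 500 ms each, with ten-second rests. Calculate the mean ratio of peak to remaining current. Expect wild type to retain about a fifth of its peak and an impaired mutant about half.

Next, exclude patch adaptation. Deliver −60 mmHg from rest, then again straight after 500 ms at −20 mmHg. Wild type should lose roughly half its response, whereas a defective channel loses little.

Until both tests are done, write only that poke-evoked decay was not detectably changed. This explanation may not fit every preparation, as reports differ. Confirm it by seeing whether poking understates a known defect on your rig.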